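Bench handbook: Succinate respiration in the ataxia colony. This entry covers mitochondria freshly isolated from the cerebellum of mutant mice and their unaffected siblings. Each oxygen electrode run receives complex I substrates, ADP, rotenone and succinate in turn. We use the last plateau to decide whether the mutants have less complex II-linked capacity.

1. Begin with 10 mM glutamate and 2 mM malate, because glutamate removes oxaloacetate, which inhibits complex II.
2. Keep α-ketoglutarate out. Despite rotenone, it can nearly halve succinate respiration and hide a deficit, probably through oxaloacetate.
3. Supply 2 mM ADP and 10 mM pyruvate to establish phosphorylating respiration.
4. Inject about 1.5 µM rotenone, then 10 mM succinate, and compare plateaus. Titrate to verify the doses.
5. Repeat any α-ketoglutarate runs with glutamate before declaring the groups alike. Evidence on the suppression is limited, and paired runs will show its size here.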